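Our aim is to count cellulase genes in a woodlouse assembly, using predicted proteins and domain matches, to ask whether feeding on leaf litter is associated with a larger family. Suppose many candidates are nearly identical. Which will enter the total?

Their surroundings will decide. In whiteleg shrimp, a multicopy integrated virus carries convincing host-like genes that apparently inflate family counts. Whether woodlouse cellulases are affected is uncertain, and domain matches cannot tell us.

We will align the candidates' contigs, trace each shared block to its ends, and identify its contents through protein and profile searches. Copies amid several large DNA virus genes, such as polymerase, capsid and envelope genes, will be reported separately. Those lacking enough flanking sequence will remain provisional. Copies in distinct, ordinary woodlouse sequence will make up the total.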